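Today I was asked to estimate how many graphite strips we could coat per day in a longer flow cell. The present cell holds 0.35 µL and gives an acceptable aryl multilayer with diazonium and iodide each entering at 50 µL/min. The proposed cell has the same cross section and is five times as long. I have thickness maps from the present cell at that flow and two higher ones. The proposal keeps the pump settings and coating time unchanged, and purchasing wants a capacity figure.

The natural first try is to divide the working day by our current cycle time. That assumes the longer cell coats equally well. Yet its 1.75 µL volume, divided by 100 µL/min, gives about one second of residence, compared with about 0.2 now. The extra time lets iodine accumulate, and iodine is thought to strip out the aryl radicals. Much of each strip might get just a monolayer.

I therefore need the flow before I can quote capacity. Restoring the present residence time takes 250 µL/min per inlet. Going far faster would thin the film again. Because the peak is known only roughly and may move with geometry, I'll request a prototype and test 100, 250 and 600 for identical periods. I'll measure scratched steps at matching sites, including the far end.

With the best flow fixed, I'll increase coating time until the whole usable area meets specification. Daily capacity is then available minutes divided by coating plus changeover time. Until that check is done, I'll mark my estimate provisional and warn purchasing to expect about five times the reagent use per strip.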